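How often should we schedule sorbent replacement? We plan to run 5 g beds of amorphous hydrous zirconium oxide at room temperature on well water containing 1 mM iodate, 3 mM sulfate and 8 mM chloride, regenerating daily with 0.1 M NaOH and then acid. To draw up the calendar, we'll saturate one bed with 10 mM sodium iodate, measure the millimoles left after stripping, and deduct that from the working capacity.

Look first at where that deduction comes from. You'd be measuring a loss with the surface driven hard by a single solute, and charging it to a surface that meets a weaker mixture. That assumes the same sites fill in both cases. But sites that are slow to let go needn't be the first to fill, and other solutes may get to them instead.

Your trial bed should take up about 1 mmol/g and keep 0.12–0.20 mmol/g. On the well water, total uptake will be only about 0.1–0.4 mmol/g. The deduction could swallow the whole working capacity, and have you discarding reusable beds after a day.

There is no fixed quantity of unstrippable iodate to budget for, and converting it to a percentage doesn't rescue the estimate. With dilute feed containing sulfate, NaOH usually removes essentially all the iodate, plausibly because sulfate also competes where binding would be irreversible.

Build the calendar by cycling a fresh bed on the well water. Load until the effluent settles at 1 mM, rinse briefly, and strip until negligible iodate emerges. Rinse again and pass 0.1 M HCl until the outlet pH matches the inlet. Record uptake and recovery each time, listing the first cycle separately since its recovery may be low. Evidence for steady capacity extends to only a few cycles, so keep monitoring and set the replacement date from the trend.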